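A microscopist would naturally assume that counting every cell on a mounted retina gives its true density. I read today why it doesn't. Dissection takes away some of the thinly populated margin, so the average over what survives comes out high.

Protein purification has a similar trap. An antibody column captures only some molecules of a sugar-covered protein, and although they look properly folded, they bind other antibodies differently, probably owing to their particular sugars. Either way, one accurately measures an unrepresentative remnant.

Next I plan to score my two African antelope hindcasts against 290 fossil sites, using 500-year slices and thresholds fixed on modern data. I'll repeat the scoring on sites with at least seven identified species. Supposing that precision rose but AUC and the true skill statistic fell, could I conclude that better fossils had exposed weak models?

I'd be comparing a whole with a chosen part, and those can differ purely through the choosing. My cutoff selects as the column does, and poor sites may be my retinal margin, lying mostly where predicted suitability is low. Without them I'd have fewer easy absences, while a greater proportion of presences could lift precision unaided.

So I couldn't conclude that. Richness filtering can itself reduce specificity and discrimination while increasing sensitivity and precision. With evidence from just one species, I should check whether my rich sites are more often predicted suitable, taking presences and absences in turn. Then I'll score each minimum from one to seven, noting counts and prevalence. Just as retinas are compared over a shared region, I'll compare models only within a cutoff, and see whether their order lasts.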